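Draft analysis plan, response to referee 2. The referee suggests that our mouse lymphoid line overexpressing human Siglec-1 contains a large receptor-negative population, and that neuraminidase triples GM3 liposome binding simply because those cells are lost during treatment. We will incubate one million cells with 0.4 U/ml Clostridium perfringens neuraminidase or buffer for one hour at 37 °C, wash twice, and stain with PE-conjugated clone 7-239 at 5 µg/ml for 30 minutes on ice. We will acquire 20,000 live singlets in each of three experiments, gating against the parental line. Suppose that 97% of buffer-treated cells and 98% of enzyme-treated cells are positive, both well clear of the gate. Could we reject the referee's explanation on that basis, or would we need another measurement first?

The referee's explanation makes a quantitative demand. If removing nonbinding cells alone triples the average binding per cell, those cells must initially make up at least two thirds of the population. With 97% of buffer-treated cells positive, removing every negative cell would raise binding by a factor of only 1/0.97, or about 1.03.

The question is therefore whether the 97% could be badly misleading. Negative cells might be lost during incubation and washing even without enzyme, but a loss shared by both arms cannot produce a difference between them. Neuraminidase might improve antibody access or alter background staining by removing sialic acid, but the decisive figure comes from cells that never encountered it. Restricting analysis to live singlets could conceal enzyme-induced death, yet the supposedly vulnerable negative population would still have to appear alive in the buffer arm.

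The parental line could differ from the overexpressing line in autofluorescence or nonspecific antibody binding. That would matter for a dim population lying against the gate, but it is not a credible way for two thirds of the cells to stain well clear of it. Likewise, the antibody need not be saturating to classify cells that are already clearly separated. With 20,000 events in each of three experiments, sampling error is negligible beside the gap between 3% and 67%.

These data would not establish how neuraminidase increases binding, including whether it releases Siglec-1 from sialylated ligands on the same cell. The objection, however, concerns the composition of the population, which this experiment measures directly.

The stated result would justify rejecting the referee's explanation with high confidence and without another measurement. The response can say that receptor-negative cells constitute about 3% of the control population and that their complete loss would increase binding by about 3%, far short of the observed threefold change.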